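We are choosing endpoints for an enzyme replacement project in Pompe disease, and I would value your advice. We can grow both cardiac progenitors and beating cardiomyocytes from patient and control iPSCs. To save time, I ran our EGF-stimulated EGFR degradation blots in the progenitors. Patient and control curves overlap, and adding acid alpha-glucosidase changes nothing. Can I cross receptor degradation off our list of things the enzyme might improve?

Keep it for now, because you have sampled one trafficking route in immature cells. A storage defect can spare EGFR, affect another receptor and appear only after differentiation. A reporter that was never impaired cannot show rescue.

Move to cardiomyocytes and compare control, patient and enzyme-treated patient cultures. Alongside EGFR, follow the coxsackievirus and adenovirus receptor (CAR), whose uptake in neural cells relies on lipid rafts.

In separate wells, bind EGF or the CAR ligand, recombinant canine adenovirus type 2 fiber knob, at 200 ng/mL for 15 minutes at 4°C. Change to ligand-free medium at 37°C. Collect EGFR samples at 0, 0.5, 4 and 24 hours and CAR samples at 0, 0.5 and 2 hours, tuning these conditions until healthy cardiomyocytes clearly lose each protein. Percent remaining is 100 times the receptor/actin ratio divided by its starting value.

If CAR alone lingers in patient cells, you have a cargo-selective defect, and its response to enzyme is your endpoint. The precedent is slim and comes from neurons with a different disorder, so heart cells may behave differently.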